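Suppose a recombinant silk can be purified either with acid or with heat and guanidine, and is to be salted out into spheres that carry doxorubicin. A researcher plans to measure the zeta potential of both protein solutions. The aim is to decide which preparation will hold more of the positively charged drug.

Picking the more negative solution assumes that assembly preserves the ranking, but it can reverse it. Acid-purified MS2(9x), in the batch where this is known, is less negative when dissolved, yet its spheres are more negative and hold about 1.7 times as much doxorubicin.

Work instead from finished spheres. Assuming no other losses, bound drug is added drug minus free drug, so loading = (initial concentration − supernatant concentration) × volume / sphere mass. Begin with acid stock, check it for nucleic acid, which also binds doxorubicin, and choose by measured loading.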